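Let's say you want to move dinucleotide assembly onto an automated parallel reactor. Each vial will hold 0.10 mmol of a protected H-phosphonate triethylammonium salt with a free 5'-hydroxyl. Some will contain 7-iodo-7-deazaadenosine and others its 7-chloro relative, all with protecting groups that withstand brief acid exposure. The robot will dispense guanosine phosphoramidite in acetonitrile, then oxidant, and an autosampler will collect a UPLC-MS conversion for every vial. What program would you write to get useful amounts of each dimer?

Most of you would delete the detritylation block, because there is no trityl group, and have the robot dispense pyridinium trifluoroacetate. In the iodo vials you would get poorly dissolved salt and little dimer. You might then program a larger dose, or load ethylthiotetrazole, and you would still be throwing away both monomers.

Leave that block in. Once the iodo salt has been through dichloroacetic acid and pyridine and been dried, it goes into solution more readily and couples well enough to use, with nothing from the activator line. We think solubility is the reason, and that the pyridinium salt left in the vial does the activating.

What about the chloro vials? The effect is known for the iodo compound only, but this is a close relative, it can stand the acid, and the extra operations cost very little. It gets the same program.

So take this down. First, dispense 1.2 mL of dichloromethane per vial to dissolve the salt. Add 18 microliters of water, which is ten equivalents, and about 0.9 millimoles of dichloroacetic acid as a six percent solution in dichloromethane. Mix for ten minutes.

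Second, dispense about 145 microliters of pyridine, or eighteen equivalents. Evaporate, then run three cycles of adding anhydrous acetonitrile and evaporating again. Do not put a wash anywhere in this program.

Third, add a quarter of a milliliter of anhydrous acetonitrile, for roughly 0.4 molar, and pause so you can see that everything has dissolved.

Fourth, deliver 0.13 millimoles of amidite in dry acetonitrile, to a final volume near one milliliter. Mix for ten minutes at room temperature with the activator line shut.

Finally, deliver 0.30 millimoles of tert-butyl hydroperoxide, wait thirty minutes, and send the rack to the autosampler.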